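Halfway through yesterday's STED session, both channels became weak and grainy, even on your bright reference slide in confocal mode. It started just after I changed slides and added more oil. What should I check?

The likeliest cause is an air bubble in the oil, or a mixture of two incompatible oils. Either blurs the focus and loses signal in both channels, and poor confocal images mean that the depletion laser is unlikely to be responsible.

Lower the objective, wipe the oil off both lens and coverslip with lens tissue, and clean them with the facility's approved solvent. Add one fresh drop of the correct oil, bring the objective up slowly and image the reference slide. If the brightness returns, you're done. Otherwise, check these in order:

- Make sure that the bottle is the right immersion fluid, since glycerol and silicone oil often sit nearby.
- Check that the slide lies flat with its coverslip facing the objective, and that any correction collar hasn't been knocked.
- Look for mountant or nail varnish on the front lens, which can transfer from a freshly sealed slide.
- Reload a known good configuration, in case the pinhole, laser power or detection settings changed. Check for a detector overload warning too.

Trying another objective quickly narrows it down. A normal image points to the original lens or its immersion, while a weak one points to the shared light path. In that case, or if oil has seeped into the objective, send the facility manager your before and after images and leave the alignment to them.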